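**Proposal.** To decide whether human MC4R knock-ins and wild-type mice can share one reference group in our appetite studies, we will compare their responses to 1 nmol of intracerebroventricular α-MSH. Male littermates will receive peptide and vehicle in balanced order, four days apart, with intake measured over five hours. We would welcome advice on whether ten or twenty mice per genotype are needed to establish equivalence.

**Review.** Before choosing a sample size, consider that equivalence would be assessed at just one high level of stimulation. Where supply exceeds what a full response requires, a substantial defect can leave the outcome untouched. Yeast offer an example: they have so much of the carrier Pex7 that a transport mutant can stock its peroxisomes normally until the carrier is made scarce.

Your excess is α-MSH. Twenty mice would merely tighten the interval around an uninformative match, encouraging you to pool animals that differ. The knock-ins respond less than wild type at about 40 pmol, although they respond normally by about 200 pmol. Your dose overshoots the revealing one about 25-fold.

Please spend the first animals on a wild-type pilot, using three- to fivefold steps to locate the lowest dependable dose. Then schedule three sessions per mouse: vehicle, that dose and a fivefold higher dose of α-MSH as a positive control. Start from 40 and 200 pmol in 2 µL, treating both as provisional. Normalize to each animal's baseline, and use the pilot's variability to calculate the numbers needed for the genotype-by-dose interaction.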